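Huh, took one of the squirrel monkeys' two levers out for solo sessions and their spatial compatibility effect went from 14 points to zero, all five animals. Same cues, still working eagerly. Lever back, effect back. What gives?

They may be pressing for every cue, since two-choice training never taught them to wait. With balanced trials, that scores 50% on compatible and incompatible trials alike, forcing the difference to zero.

Check each monkey's press rate for each cue. If both are near 100%, reward withholding on the missing lever's cue, using central cues and gradually longer waits. Retest at about 85% correct on both cues. The effect may then appear with one lever, though evidence is mixed, so check it in your setup.

If they already withhold, the zero is probably real. With one lever, the response needn't be coded as left or right, so the cue's side has little to conflict with. People usually do the same. Look at correct-trial latencies as well, where a small effect can survive after accuracy reaches ceiling.

What to do next depends on what the solo sessions are for.

- If you want each monkey's ordinary compatibility effect, keep both levers in and both in use, since an idle lever may not preserve the choice.
- If they're the control for a joint task, zero only counts if they withhold selectively. Then keep the lever position and cue assignment fixed, and see whether a partner working the other lever restores the effect. Include a self-moving lever condition, because nonsocial objects can provide a spatial reference too.
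- If you need an effect with a single device, use a joystick that moves left and right.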